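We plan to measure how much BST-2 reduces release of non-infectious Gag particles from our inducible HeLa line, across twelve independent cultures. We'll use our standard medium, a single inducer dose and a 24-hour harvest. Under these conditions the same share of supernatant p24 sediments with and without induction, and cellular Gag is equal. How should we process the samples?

Using total antigen to represent particles invites the concern that something else contributes to the total. That distorts a ratio only when its share differs between conditions. In some labs, though not others, restricted cells leave mostly non-pelletable p24, probably because free antigen escapes tethering. The ratio in medium then gives only a likely minimum, perhaps fivefold for a twentyfold effect.

The thing to check is the sedimenting share, and yours is already known to match. The pellet ratio equals the medium ratio multiplied by the ratio of those shares, which for you is one. Clear the medium at low speed, dilute it into the ELISA's linear range, and report uninduced over induced p24. Pelleting would add work without changing the answer.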